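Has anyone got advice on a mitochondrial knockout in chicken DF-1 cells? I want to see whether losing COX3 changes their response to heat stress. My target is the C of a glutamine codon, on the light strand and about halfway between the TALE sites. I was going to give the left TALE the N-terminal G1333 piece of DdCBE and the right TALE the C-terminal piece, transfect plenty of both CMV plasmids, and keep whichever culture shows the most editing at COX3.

Assign the pieces by the strand each TALE binds. For your light-strand cytosine, G1333-C belongs on the heavy-strand TALE. That opposite-strand arrangement edits central targets better in mouse 3T3 cells, and it is a reasonable bet in chicken. Run the reverse alongside it and let target sequencing at one week decide.

I would also change how you pick cultures. High expression drives off-target editing throughout 3T3 mitochondrial DNA, and more active pairs tend to cause more, so your best-looking culture could also be your most damaged. Connect the monomers through T2A and add the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. In the mouse cells, that brings stray edits down to background while sacrificing half to two-thirds of target editing.

Sequence the full mitochondrial genome with each design, using untreated DF-1 cells as the baseline. Go with lower expression if it improves both the mean and the worst off-target site. If you then need more COX3 editing, express that construct stably for a month or more, resequence, and heat-stress the cultures that remain clean.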